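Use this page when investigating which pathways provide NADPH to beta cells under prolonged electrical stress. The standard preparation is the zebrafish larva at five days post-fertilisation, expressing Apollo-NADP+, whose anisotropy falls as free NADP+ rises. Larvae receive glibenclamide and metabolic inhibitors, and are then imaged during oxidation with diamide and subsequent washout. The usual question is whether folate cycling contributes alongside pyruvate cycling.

Most people first add methotrexate together with the stressor, which can give a false negative. Stress appears to expand the NADP+ pool while recruiting folate cycling to reduce it. Prolonged methotrexate may stop the expansion by inhibiting NAD kinase, leaving no surplus NADP+ to detect.

1. Apply 20 µM glibenclamide for eight hours. Do not shorten this, because the adaptation needs time to develop.
2. Add 50 µM methotrexate or vehicle one hour before imaging. This is the decisive step, as it blocks folate cycling after the cells have adapted. Stagger larvae so that both intervals hold for each.
3. Include unstressed controls to test stress dependence, eight-hour co-treatment to show masking, and final-hour 200 µM UK5099 to demonstrate slowed recovery. Allow 10 to 15 larvae per group, and gauge the deficit in a pilot.
4. Image five minutes of baseline, five in 10 mM diamide and ten of washout. These settings were developed for microfluidic perfusion, so verify that oxidation levels off in your mount and that unstressed larvae recover within about five minutes.
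5. Fit each phase on its own. Calculate plateau shift as r(20 min) − r(5 min), where r is anisotropy, and half-time as the time to half of that larva's own recovery. Fixing the endpoint at baseline confuses incomplete recovery with slow recovery.
6. Compare the depth and speed of oxidation to detect unequal delivery, and absolute baselines to detect resting shifts. An unresponsive sensor variant should stay flat, or you have an artefact.
7. Read the two outcomes separately. Stress lengthens half-time, and UK5099 lengthens it further. Late methotrexate lowers the plateau in stressed larvae without detectably changing half-time, so rate alone misses it. Expect no clear effect in unstressed larvae.
8. Report the kinase mechanism as inferred unless you measure NADP pools. The evidence is pharmacological, so consider confirming with LY345899, and re-establish timing for other stressors, durations or cell types.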